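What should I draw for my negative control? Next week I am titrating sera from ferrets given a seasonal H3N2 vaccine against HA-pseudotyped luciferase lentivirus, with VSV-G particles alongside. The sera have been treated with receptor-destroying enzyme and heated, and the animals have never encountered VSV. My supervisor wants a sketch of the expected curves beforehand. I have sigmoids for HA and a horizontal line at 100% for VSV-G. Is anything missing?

**Best answer:** Don't promise that horizontal line. Ferret serum can neutralize VSV-G nonspecifically despite both treatments, so sketch a possible dip in concentrated serum that recovers with dilution. Such a dip alone would not invalidate your HA titers.

Make RdPro, a modified RD114 envelope, your first choice of control. Evidence that it escapes inhibition is thin, so first titrate several pre-immune and immune sera against both envelopes. Keep one that stays near 100% of its no-serum signal without a dose trend, then finalize your sketch. With mouse sera, either would be reasonable.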